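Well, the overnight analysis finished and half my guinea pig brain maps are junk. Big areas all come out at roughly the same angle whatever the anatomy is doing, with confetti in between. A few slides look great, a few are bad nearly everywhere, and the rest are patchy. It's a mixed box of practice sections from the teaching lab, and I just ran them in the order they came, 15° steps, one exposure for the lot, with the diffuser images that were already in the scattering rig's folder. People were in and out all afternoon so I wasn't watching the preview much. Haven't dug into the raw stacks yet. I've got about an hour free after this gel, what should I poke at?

Suspect the old diffuser images first. A mismatched correction adds the same directional bias across large areas. Strongly scattering sections overcome it, while weak ones show that angle or noise, which fits a mixed box shot at one exposure.

1. Spend ten minutes on raw stacks from a good, a patchy and a bad slide. Tissue barely above background needs longer exposure, while clipped pixels need less.
2. Plot blank glass brightness across the 24 angles, before and after correction. A smooth wave remaining on every slide implicates calibration. Sudden jumps suggest room light from people coming in, which means reshooting under a cover. If the tissue shifts between frames, register them.
3. Take fresh diffuser and dark images with the rig shielded, then rerun a small crop containing corpus callosum. If the anatomy returns, reprocess everything tonight. This rescue depends on the optics not having moved since your run.
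4. Sort the slides by map quality and look for differences in thickness, stain, wax or dried mountant. Sections still in paraffin scatter strongly and need much less exposure. Dewaxed, unstained ones have little refractive index contrast and may map only in white matter, while staining recovers some gray matter. Clean dirty slides and remount any with air gaps.
5. Reshoot one bad slide with white matter near 70% of full scale, then rotate it about 45° and repeat. Real orientations turn with the tissue, while rig artifacts stay put.

If white matter still gives confetti, set that slide aside. Some confetti in gray matter is normal and can be masked. If it's mainly on dewaxed slides and you need those regions, try a recut with the wax still on.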